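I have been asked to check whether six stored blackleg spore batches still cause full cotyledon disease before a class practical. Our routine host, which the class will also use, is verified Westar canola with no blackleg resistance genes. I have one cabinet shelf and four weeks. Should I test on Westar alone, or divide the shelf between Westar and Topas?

Using one old cultivar makes me pause, since a stock's quirks can end up recorded as properties of the sample. Westar-derived lines can express LepR1 resistance so weakly that some avirulent isolates look virulent. If I were making that call, I would want the gene in a strong background.

But that error needs a resistance gene whose effect can be weakened, and these plants have none. They are supposed to succumb. Large lesions will mean that the spores can cause disease on the class's host, which is all I need to know. Topas would take half my shelf without changing the decision.

I will use Westar alone, with eight seedlings and about 32 inoculation sites per batch. Batches averaging above about 8 on the 0–9 scale by day 14 can go to the class.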